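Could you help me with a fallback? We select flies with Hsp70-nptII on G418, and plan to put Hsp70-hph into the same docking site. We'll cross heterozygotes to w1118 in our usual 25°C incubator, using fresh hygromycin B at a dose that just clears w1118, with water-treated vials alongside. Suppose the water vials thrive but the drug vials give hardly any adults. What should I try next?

Most people would suspect infertile parents, but thriving water vials would dispose of that.

I'd look instead at the assumption that an unstimulated promoter which supports one gene will support its replacement. Different products need not be effective at the same level, so background expression can stop being adequate after a swap, probably by falling below a higher requirement. Your G418 success thus says little about hph. Empty vials could mean that you are killing good carriers, and simply cutting the dose would invite escapers.

Try induction next. Uninduced Hsp70 can handle G418, puromycin and blasticidin where it fails for hygromycin. Give the vials half an hour in a 37°C water bath 24 hours after setup, and again on days 3, 5 and 7, keeping them at 25°C in between. That schedule works, though it may not be optimal.

Since both marker and site affect the need, test several doses and water alone, heated and unheated, on the cross and on w1118. You want the lowest dose that leaves no w1118, while the cross yields about half its matching water control, all carriers by PCR.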